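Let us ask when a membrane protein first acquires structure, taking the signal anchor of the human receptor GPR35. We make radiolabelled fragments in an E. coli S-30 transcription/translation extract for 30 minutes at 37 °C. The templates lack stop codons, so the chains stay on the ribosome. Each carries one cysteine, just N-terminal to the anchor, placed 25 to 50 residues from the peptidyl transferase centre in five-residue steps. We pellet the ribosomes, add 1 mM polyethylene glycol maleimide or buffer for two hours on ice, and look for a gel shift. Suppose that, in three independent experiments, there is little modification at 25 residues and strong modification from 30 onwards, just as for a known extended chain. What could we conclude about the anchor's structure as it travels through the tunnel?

Your chain is made, stalls, and then waits through pelleting and two hours on ice, so it has ample time to fold. If it were released or merely crept out during that wait, the 25-residue construct should also label. Its protection argues that the chains remain in place. Because maleimide labelling is irreversible, a flickering helix could be caught while open, but a stable one should delay labelling relative to your extended control.

The geometry makes that a sensitive test. Thirty extended residues span roughly 100 Å, about the tunnel's length. Coiling twenty of them would shorten the chain by roughly 40 Å and postpone exposure until about 40 residues or more.

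The anchor also experiences a bacterial tunnel rather than a human one. Both are largely RNA-lined and broadly similar in size, and bacterial tunnels can accommodate helices. A human ribosome would have to induce substantial folding that is absent here, which is possible but has no particular support.

You can conclude that the anchor is largely extended within the tunnel of these stalled E. coli ribosomes, with no evidence of early, stable helix formation. It probably folds at or beyond the exit. The longest constructs cannot locate that event, because their cysteine would be exposed either way.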